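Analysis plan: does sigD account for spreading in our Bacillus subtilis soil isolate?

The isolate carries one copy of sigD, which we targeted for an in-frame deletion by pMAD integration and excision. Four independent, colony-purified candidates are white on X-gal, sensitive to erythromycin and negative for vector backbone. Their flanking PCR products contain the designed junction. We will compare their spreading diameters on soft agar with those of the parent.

A candidate will enter the analysis only after PCR with two sigD-specific primers, both wholly inside the deleted sequence, gives no product. Parental DNA must amplify, water must stay blank, and an unrelated locus must amplify from the candidate's DNA. Positive clones will be restreaked, retested with fresh DNA and discarded if still positive.

We require this because even a single-copy gene can be copied elsewhere during construction, unseen by junction and vector checks. If expressed, that copy could conceal a spreading defect. The evidence is limited and the frequency unknown, so we will test all four.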